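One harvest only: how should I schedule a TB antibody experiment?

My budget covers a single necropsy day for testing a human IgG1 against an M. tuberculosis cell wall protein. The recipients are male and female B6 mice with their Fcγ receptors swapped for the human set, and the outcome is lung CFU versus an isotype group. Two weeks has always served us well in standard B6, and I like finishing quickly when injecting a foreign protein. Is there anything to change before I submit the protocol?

I would spend your one necropsy on day 21 or thereabouts. It seems as though the receptor swap should make no difference before the mice develop specific IgG, yet untreated humanized animals can have lower lung CFU at two weeks. They are roughly level with standard B6 by four. Nobody knows why, but if your isotype group is low, your antibody has less room to show an effect.

The foreign protein is less urgent than you think. Expect anti-human titers to start climbing at around four to five weeks, and save baseline and terminal serum to check. Try 50 μg intraperitoneally the day before challenge, then top up with the same amount on day 10. Using both sexes is fine if you balance them across groups.

This advice comes from one laboratory's experience with Erdman, and colonies may differ. If more money turns up, infect untreated mice of both strains in one aerosol run and take seven or eight per strain at weeks two, three and four. Use the earliest time when humanized counts approach wild-type counts and are well clear of your detection limit.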